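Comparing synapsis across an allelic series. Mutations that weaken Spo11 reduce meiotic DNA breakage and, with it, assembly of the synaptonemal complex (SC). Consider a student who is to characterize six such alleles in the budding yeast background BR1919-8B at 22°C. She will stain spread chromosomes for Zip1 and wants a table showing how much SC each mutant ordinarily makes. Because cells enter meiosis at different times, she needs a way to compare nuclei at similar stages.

Deleting NDT80 seems the natural solution, since it holds cells in prophase. However, a long arrest alters synapsis itself. After 48 hours at 18°C in this background, some severe hypomorphs that ordinarily make only occasional partial SC have some in almost all prophase nuclei. Working experience indicates that other alleles respond weakly or not at all. Identical treatment can thus misrepresent the distances between alleles, and perhaps their sequence from weakest to strongest. Wild type, already fully synapsed, shows nothing amiss. A warmer or shorter arrest cannot be assumed safe.

The recommended procedure leaves prophase at its natural length, although its accuracy in ordering alleles has not been benchmarked against arrest. Sporulate isogenic NDT80 diploids together at 22°C, as many alleles are cold sensitive, and collect them at 24 hours, near peak SC. Stain for Zip1 and Red1, which marks prophase and gives an approximate stage match. Examine at least 100 Red1-positive nuclei per strain, recording no SC for zero or one Zip1 line, partial SC for two or more, and full SC for lines throughout. Build the table from these counts.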